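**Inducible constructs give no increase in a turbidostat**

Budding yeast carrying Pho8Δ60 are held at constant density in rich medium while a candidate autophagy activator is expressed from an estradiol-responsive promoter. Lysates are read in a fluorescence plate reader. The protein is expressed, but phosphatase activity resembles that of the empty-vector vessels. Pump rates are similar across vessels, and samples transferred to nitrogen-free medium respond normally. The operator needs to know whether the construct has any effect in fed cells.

**Likely cause.** Constant density conceals continuous growth. New cell material dilutes the activated enzyme, leaving a signal above background equal to flux divided by the culture's dilution rate. At a 100-minute doubling time, only about two and a half hours of output are retained. Similar pump rates mean that any gap between vessels is still compressed against the background. Starved samples largely escape this effect and cannot validate sensitivity in the vessel.

**Remedy.** Repeat the measurement with division blocked.

1. Run at least three cultures each of construct and empty vector overnight in log phase at 30 °C. Use synthetic medium where possible.
2. Transfer to flasks at OD600 0.3, with equal estradiol throughout. Allow enough volume for 15–20 OD units per harvest, and withdraw an initial sample.
3. Prepare 2 M hydroxyurea in the same medium just before use. Add 10 mL per 90 mL of culture to reach 200 mM. Do not replace it with rapamycin, an autophagy inducer.
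4. Give a parallel flask medium alone and dilute it as needed to sustain exponential growth. Deprive another of nitrogen for four hours.
5. Sample the fed flasks at hours four and eight, logging OD to verify that the drug slows growth.
6. Divide activity by protein content and compare the arrested cultures. An active construct gains signal over time while the empty vector holds its baseline.

**Verification.** An increase in the drug-treated empty vector signals confounding stress. Establish that TORC1 is still on by probing Sch9 phosphorylation at Thr737 against a starved reference. Bulk autophagy should need Atg17 and persist without Atg19, although it may also depend on Atg11. To exclude a requirement for hydroxyurea, examine expressing pep4Δ cells without it for autophagic bodies by electron microscopy.

**Reporting.** Record a negative from the turbidostat alone as unresolved. A negative following arrest is more persuasive. Values are not absolute fluxes, because arrested cells may keep enlarging. The remedy derives from a single overactive Atg13 allele, and dilution was not measured directly, so complete the verification for your construct.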